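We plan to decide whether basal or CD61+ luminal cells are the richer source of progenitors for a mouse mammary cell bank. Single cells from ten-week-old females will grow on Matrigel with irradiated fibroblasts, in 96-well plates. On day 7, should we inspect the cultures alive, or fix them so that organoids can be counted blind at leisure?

Fixing would make one test final, and that test asks for bulk, which a true positive need not have. Rules modelled on the typical case lose whichever class departs from it. Antibodies against a kinase's target motif, for example, also bind partial matches, so listing only perfect matches omits real sites.

Here the imperfect matches are small clones. Luminal progenitors leave far fewer colony-forming descendants than basal ones, and inspection misses about half of their productive wells. Even a blinded count could make equally rich sources look unequal and send the wrong one to the bank.

Keep the cultures alive. Record visible structures, then harvest every well separately, including those that look empty, using dispase followed by trypsin. Replate in adherent colony medium with irradiated fibroblasts and 10 µM Y-27632, under 5% oxygen. After 6–7 days, call a well positive if it has yielded any epithelial colony. Compare the fractions of positive wells, and report colonies per positive clone as a separate quantity.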